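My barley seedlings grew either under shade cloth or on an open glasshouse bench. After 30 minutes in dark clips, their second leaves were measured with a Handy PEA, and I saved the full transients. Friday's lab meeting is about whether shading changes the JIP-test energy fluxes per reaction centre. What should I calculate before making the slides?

Calculate each leaf's early curvature, C. Standard fluxes assume unconnected photosystems, and shading can change connectivity enough to manufacture or invert a difference.

Take F50, F100 and F300 (microseconds), FJ (2 ms) and the maximum Fm. Then C = (WE−W)/[VJ×W×(1−WE)], where W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) and VJ = (FJ−F50)/(Fm−F50).

Keeping F50 as the origin throughout, multiply ABS/RC, TR/RC, ET/RC and DI/RC by that leaf's 1 + C. Test shading before and after correction, and put both on your slide. Where they disagree, explain that the conclusion rests on a debated connectivity model.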